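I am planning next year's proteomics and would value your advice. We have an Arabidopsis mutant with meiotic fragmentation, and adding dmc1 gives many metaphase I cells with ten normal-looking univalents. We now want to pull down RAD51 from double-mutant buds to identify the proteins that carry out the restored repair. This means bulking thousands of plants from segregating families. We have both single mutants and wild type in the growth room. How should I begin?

Before bulking anything, establish that there is restored repair to study. Univalents can look normal while broken, probably because sister cohesion holds them together until the second division. Score fragments in roughly 50 anaphase II to early telophase II cells per genotype, across several plants, and compare seeds per silique with dmc1. Proceed if breaks demonstrably form and both measures approach dmc1. If most late cells are fragmented, redesign the project, because your pull-down could capture stalled repair complexes that you would mistake for a working pathway.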